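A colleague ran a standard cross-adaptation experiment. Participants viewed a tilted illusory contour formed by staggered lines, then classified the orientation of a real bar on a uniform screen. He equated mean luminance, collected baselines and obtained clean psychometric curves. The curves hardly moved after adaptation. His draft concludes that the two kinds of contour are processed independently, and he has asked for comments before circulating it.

The conclusion goes beyond the design. Participants adapted in a field full of lines and were tested in an empty one. Tilt aftereffects are partly tied to such incidental surroundings, and equating luminance does not make them alike. Shared processing could therefore produce the same unmoved curves.

He should rerun with a black bar embedded in lines copied from the inducers, with the stagger removed and the lines set midway between their former positions. The aperture and field luminance should stay fixed. A second version, with irregular line ends that avoid the bar, would address intersections. The uniform screen then becomes one comparison, and scattered orthogonal segments another, with equal mean luminance and the same total line length as the second version.

For every display he should subtract its own baseline midpoint from the adapted midpoint, then contrast matched and mismatched displays within participants, counterbalancing order. Any recovered shift will probably be well below a bar-to-bar reference. The background effect has been examined in few people, so this direct contrast should decide what he writes.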